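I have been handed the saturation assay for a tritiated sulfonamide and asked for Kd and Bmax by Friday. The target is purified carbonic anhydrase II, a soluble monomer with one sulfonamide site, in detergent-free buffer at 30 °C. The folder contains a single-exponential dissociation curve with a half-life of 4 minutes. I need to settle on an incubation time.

Can I trust five half-lives? That rule can fail for detergent-solubilized, possibly oligomeric receptors whose sites seem to drift toward lower affinity. At 30 °C, N-methylscopolamine binding to digitonin-solubilized M2 from Sf9 cells peaks around 20 minutes, then falls to a plateau, so it needs about 15 hours.

My protein, however, is a naturally soluble monomer with no partner sites or detergent, so that concern does not apply. Five half-lives is 20 minutes, giving at least 96% of equilibrium binding. I will incubate for 30 minutes, subtract nonspecific binding, and fit B = Bmax·[L]/(Kd + [L]).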